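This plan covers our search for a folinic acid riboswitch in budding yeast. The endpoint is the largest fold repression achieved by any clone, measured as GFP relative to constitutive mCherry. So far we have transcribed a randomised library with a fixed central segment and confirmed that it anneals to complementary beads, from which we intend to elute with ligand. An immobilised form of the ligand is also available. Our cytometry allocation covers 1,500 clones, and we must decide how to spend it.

Divide the library before selecting anything, giving half to Capture-SELEX and half to a separate ligand column. Capture enriches switches efficiently, but it discards aptamers that use the docking segment in their own structure, and the strongest repressor could be among them.

The capture arm will receive about seven rounds, with five-minute elutions at 100 µM ligand, ending after two clear rises in recovery. The column arm will receive about ten, with blank-resin preclearing, twelve column volumes of wash and elution at 500 µM. Every round will be archived.

We will clone capture rounds five and seven and column rounds six, eight and ten, presort for expression, and assay 100 clones each. Each score is GFP/mCherry without ligand divided by GFP/mCherry with ligand.

When capture hits become repetitive, the other 1,000 assays go to late column pools, however inactive they appear. By the 3/f rule, that gives about a 95% chance of encountering a switch with frequency f = 0.003.

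How often this pays off is unknown. Confirmed column hits will be tested for hybridisation to establish whether capture could have found them.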